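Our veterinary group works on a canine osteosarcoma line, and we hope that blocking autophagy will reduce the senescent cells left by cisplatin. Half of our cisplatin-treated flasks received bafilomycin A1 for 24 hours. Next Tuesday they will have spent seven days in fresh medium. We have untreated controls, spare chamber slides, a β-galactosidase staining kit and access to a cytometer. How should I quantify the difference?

Most people would reach for the kit and count blue cells. However, it detects a lysosomal enzyme, and staining can remain almost absent a week after bafilomycin even though cells stay large and rich in p21. You could mistake that for clearance, so leave blue color out of your criteria entirely.

On Tuesday, count each flask, fix the cells in 70% ethanol, and stain with propidium iodide and RNase. Collect at least 10,000 events on a logarithmic scale, removing doublets but retaining giant cells. With the untreated G1 peak as 2C, report the fraction above 4C and that fraction times the flask count. Slower diploid regrowth alone can raise the fraction.

Give the slides EdU on Monday for 24 hours. Score EdU-negative cells that exceed the untreated 95th percentiles for both area and p21. Favor this score if polyploid cells are scarce.

The evidence comes mostly from one human line. Check yours by using the kit separately: agreement after cisplatin alone, with only the stain falling after bafilomycin, suggests interference.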